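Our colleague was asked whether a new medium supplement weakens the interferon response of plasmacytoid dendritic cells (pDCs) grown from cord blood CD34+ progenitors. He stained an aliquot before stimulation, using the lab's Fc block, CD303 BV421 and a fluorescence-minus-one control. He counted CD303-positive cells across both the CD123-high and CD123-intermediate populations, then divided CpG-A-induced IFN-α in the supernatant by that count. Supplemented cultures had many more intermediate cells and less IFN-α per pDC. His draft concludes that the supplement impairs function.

The conclusion depends on a denominator that may be wrong. Much of the CD303 staining on intermediate cells can be nonspecific, probably involving CD64. It can withstand a conventional block, and a control without the antibody says nothing about it. Including these cells inflates the count by about (high + intermediate)/high, so simply growing more of them would make healthy pDCs look weak.

He should first divide unstimulated cells from each medium into five tubes: unblocked, the lab's block, purified human IgG, TruStain FcX, and IgG together with FcX. The combination is the strongest candidate, although one blocker may suffice for BV421. If he changes to a cyanine tandem, he should add IgG with a monocyte blocker. The starting dose is 2.5 µL of each blocker in a 50 µL total volume, with IgG titrated because stocks differ. Antibodies follow after 15 minutes at room temperature, with no wash between.

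Next, within live, lineage-negative, CD11c-negative events, he should tabulate CD303 intensity and percent positive for each CD123 population. The right condition minimizes intermediate staining and spares the high cells. Intermediate cells that lose their signal are CD303-negative. Signal that survives needs a CLEC4C mRNA check on sorted subsets. Without material to restain, he must call it unverified and possibly nonspecific.

He can then divide total IFN-α by the number of CD123-high cells retaining CD303 in each well. Counts should still precede stimulation, since activation can lower CD123. If the gap closes, the data no longer support impaired function.

For confirmation, he can sort the subsets, prime them for 24 hours with IFN-β and IFN-γ, and measure intracellular IFN-α after 5–12 hours with CpG-A. He should expect roughly a tenth of high cells and almost no intermediate cells to respond. Possible precursors among the latter do not justify counting them all.

CD64's role is inferred, and the evidence covers few donors, so he should repeat the comparison across his own.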